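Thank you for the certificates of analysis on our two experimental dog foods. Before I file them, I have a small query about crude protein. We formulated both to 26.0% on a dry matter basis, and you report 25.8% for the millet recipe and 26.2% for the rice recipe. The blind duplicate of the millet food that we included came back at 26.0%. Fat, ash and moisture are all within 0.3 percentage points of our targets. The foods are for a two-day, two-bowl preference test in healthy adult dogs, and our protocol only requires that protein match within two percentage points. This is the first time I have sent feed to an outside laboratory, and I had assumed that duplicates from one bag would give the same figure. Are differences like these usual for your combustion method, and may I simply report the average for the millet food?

Yes, differences like these are entirely usual for combustion analysis, and you may report the millet food as 25.9% crude protein on a dry matter basis. That puts it 0.3 percentage points from the rice food, comfortably inside your two-point requirement, and both foods are on target.

Duplicates from one bag seldom give exactly the same figure. The instrument burns only a small portion of ground food, usually a fraction of a gram, and each portion contains a slightly different mix of ingredient particles. It measures nitrogen, which is multiplied by 6.25 to give crude protein, so your 0.2-point gap represents only about 0.03 points of nitrogen. The moisture correction and rounding each add a little variation too. Your two results differ by less than 1% of their value, which is good agreement for a blind duplicate. The gap between the millet and rice foods is of much the same size, so I wouldn't read it as a real difference between the recipes.

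For your report, you could write, "Crude protein, determined by combustion (nitrogen × 6.25), was 25.9% of dry matter for the millet food (mean of two samples, 25.8% and 26.0%) and 26.2% for the rice food (one sample)." Keep both millet results on file, with a note of which sample code was the blind duplicate, so that anyone checking later can see where the average came from.

With fat, ash and moisture also close to target, there is no need for any retesting. You can file the certificates and go ahead with the preference test.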